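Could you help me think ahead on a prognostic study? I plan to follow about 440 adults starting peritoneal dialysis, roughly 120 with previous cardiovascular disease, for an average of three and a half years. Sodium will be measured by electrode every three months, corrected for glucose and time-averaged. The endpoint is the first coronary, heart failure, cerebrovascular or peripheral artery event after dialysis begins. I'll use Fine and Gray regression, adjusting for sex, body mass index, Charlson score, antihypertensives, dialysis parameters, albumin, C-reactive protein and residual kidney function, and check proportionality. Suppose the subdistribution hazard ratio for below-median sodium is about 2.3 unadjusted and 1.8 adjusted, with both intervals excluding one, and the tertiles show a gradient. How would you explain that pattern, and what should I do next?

The fall from 2.3 to 1.8 suggests that low sodium partly marks things you have adjusted for, such as inflammation, poor nutrition, comorbidity and lost kidney function. On the log scale, these account for roughly 30% of the crude association. The gradient makes an accident of the median split unlikely.

Could the 120 patients with previous cardiovascular disease supply the rest, by having both lower sodium and more events? As a rough illustration, if that history tripled risk and was present in 35% of the low-sodium group against 20% of the others, it would produce a ratio of only about 1.2. Reaching 1.8 would take something like a fourfold risk and a split of 45% against 10%. Your Charlson score also already counts infarction, heart failure, stroke and peripheral vascular disease, so it absorbs part of any imbalance. Their inclusion is unlikely to explain the result, and it suits your endpoint of first event after starting dialysis.

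Next, plot cumulative incidence by tertile with non-cardiovascular death as the competing event, model sodium continuously using values preceding each event, and report estimates by cardiovascular history. Then test whether sodium improves prediction in an independent cohort.

I would read the pattern as showing that lower sodium is a graded prognostic marker of cardiovascular events beyond your measured covariates. Whether raising it would help is a separate question for a trial.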